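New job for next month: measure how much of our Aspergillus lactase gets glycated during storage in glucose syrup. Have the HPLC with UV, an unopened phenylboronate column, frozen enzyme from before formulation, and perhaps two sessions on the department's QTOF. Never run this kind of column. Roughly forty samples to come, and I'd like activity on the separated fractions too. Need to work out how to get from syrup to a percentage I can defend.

I'll remove the glucose, separate on the boronate column, and report percent bound protein, with the QTOF confirming that binding tracks glycation. The catch is that Aspergillus lactase is a glycoprotein, so its own glycans may bind. I need to test that first.

1. I'll use the frozen enzyme as my baseline and make a positive control with 0.5 M glucose at pH 7 and 37 °C, sterile filtered and sampled over two weeks beside a sugar-free portion. Enzyme added to syrup and cleaned up immediately will be my process control.

2. Glucose competes for the column, so I'll dilute samples tenfold and exchange them through 30 kDa filters until the filtrate tests glucose-free. They can then be frozen for batching.

3. Subject to the column's limits, I'll start with 100 mM ammonium acetate, pH 8.6, at 25 °C, injecting 50 to 100 µg and reading at 280 nm. With an acidic protein like this, the customary 250 mM or added magnesium may promote nonspecific binding and overstate glycation. I'll wash to baseline, elute with 0.5 M sorbitol in the same buffer (below about 0.4 M, protein can stay behind), and re-equilibrate for ten column volumes.

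4. I'll vary the salt with both controls, choosing the level that minimizes baseline binding while staying repeatable. If the baseline enzyme still binds heavily, I'll try 10 to 50 mM Tris to suppress weak binding, then Endo H. If neither separates my controls, furosine by HPLC-UV after acid hydrolysis is my fallback.

5. Percent bound is 100 times bound area over total protein area, after blank subtraction. I want recovery above 90%, linear results from control mixtures, and repeatability over three days.

6. Since this lactase prefers acid, I'll collect into enough acetate to reach pH 5, exchange out the sorbitol, and measure ONPG activity per mg at pH 4.5. Unfractionated enzyme held in running buffer will reveal handling losses.

7. The first QTOF session goes to deglycosylated controls and their fractions, looking for 162 Da additions and checking that little glycated enzyme escapes in the flow-through. The second goes to representative stored samples.

I'll report each result beside the baseline value, and run both controls in every batch.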